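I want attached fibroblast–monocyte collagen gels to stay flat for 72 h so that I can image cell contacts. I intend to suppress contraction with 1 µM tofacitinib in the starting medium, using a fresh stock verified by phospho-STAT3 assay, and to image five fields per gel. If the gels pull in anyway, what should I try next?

A bad stock would be the usual suspect, but yours is fresh and verified. Look instead at the long wait between treatment and the event you want to stop. In a process that unfolds in stages, failure after one early addition says little about what a later addition would do.

Your gels will only start pulling at around 48 h. They probably will contract, and you could end up abandoning a drug that can do the job.

For unknown reasons, 1 µM tofacitinib largely blocks this contraction when first added at 24 h, yet fails when given only at the start. Delay is no general rule, since TGF-β receptor inhibition works at 0 h and fails at 24 h.

Before raising the concentration, leave some gels drug-free for the first day. Then add 10 µL of 100 µM tofacitinib per millilitre, counting the gel, without changing the medium. Compare these in triplicate with vehicle and day 0 gels, because the best hour is not well established, and image on whichever schedule keeps them flattest.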